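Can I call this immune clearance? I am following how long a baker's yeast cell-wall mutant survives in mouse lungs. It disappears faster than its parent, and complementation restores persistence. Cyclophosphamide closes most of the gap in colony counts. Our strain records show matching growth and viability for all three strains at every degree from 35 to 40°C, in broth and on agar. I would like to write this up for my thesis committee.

Best answer: Yes, that is a reasonable reading. Such a rescue can mislead when a mutant grows at 37°C but fails near 38°C, which healthy mice approach nightly. Cyclophosphamide can cool mice by about 1°C, relieving that defect regardless of immunity. Your strains, however, match from 35 to 40°C, so cooling offers the mutant no special advantage. Go ahead and compare the parent-minus-mutant difference in mean log10 counts between treatments. Report the smaller gap as support for immune control, bearing in mind that this drug cannot identify the responsible cells.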